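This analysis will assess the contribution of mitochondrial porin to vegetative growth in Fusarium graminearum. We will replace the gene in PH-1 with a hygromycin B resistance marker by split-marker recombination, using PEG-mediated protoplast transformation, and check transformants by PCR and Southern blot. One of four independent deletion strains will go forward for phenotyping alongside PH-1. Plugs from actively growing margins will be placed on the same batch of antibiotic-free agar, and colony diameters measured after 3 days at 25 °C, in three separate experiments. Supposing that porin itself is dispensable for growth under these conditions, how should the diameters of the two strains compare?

Split-marker recombination delivers two overlapping pieces of the resistance gene, each joined to one flank of the target. A working marker forms only when the pieces recombine, which favours correct replacement over random insertion. PCR will confirm the junctions and loss of the porin gene, and a Southern blot probed for the marker will reveal extra copies. The marker itself should impose little cost on antibiotic-free agar.

These checks would miss a point mutation acquired during protoplasting and regeneration, and repeating the assay with one strain would simply reproduce its effect. To mislead us, however, such a change would have to affect radial growth appreciably and occur in the particular strain chosen. Most incidental mutations have no such effect, and an unusually slow transformant should stand out from the other three during routine subculture. This is therefore unlikely to alter the comparison.

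If porin is dispensable under these conditions, the deletion strain and PH-1 should reach essentially the same diameter after 3 days at 25 °C. Both start from actively growing margins on the same batch of agar, so any gap should be comparable to ordinary plate-to-plate scatter, with no consistent direction across the three experiments. We will report the mutant-to-wild-type diameter ratio with its confidence interval, and read a value close to 1 as showing that porin is not needed for normal radial growth on this medium.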